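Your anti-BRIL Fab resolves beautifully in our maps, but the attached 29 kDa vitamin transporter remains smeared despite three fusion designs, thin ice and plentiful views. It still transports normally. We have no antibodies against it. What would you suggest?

I'd stop making similar fusions and get a nanobody bound directly to the transporter. A sharp Fab beside a smeared target most likely means that BRIL moves relative to the transporter, and at 29 kDa there is too little signal to align the transporter alone. Normal transport shows that it folds, but says nothing about the junction's rigidity.

First, give the existing data a few days. Run 3D classification without alignment, masking the transporter and using about ten classes, then refine the best locally with tight angular limits. If helices emerge in a subset, more data may be enough. If the whole micelle swings relative to the Fab, the hinge is confirmed. If some helices sharpen while others stay blurred, the transporter is probably changing conformation, so try saturating vitamin, an inhibitor or a state-trapping mutation.

You may be able to borrow a nanobody if a relative with the same fold has one bound mainly to one short loop. For SLC25 carriers, use the one against the loop between helices 4 and 5 of uncoupling protein 1. If your equivalent loop is similar in length, poorly conserved and not needed for function, swap in the epitope and its supporting residues, keeping helical register without linkers. Success is uncertain, especially in other folds, so recheck transport and look for sharp transporter helices in pilot data.

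Otherwise, a synthetic sybody or yeast display library needs no animals and typically takes two to three months through an experienced lab. Prepare about 1 mg of unfused, Avi-tagged, biotinylated transporter, and keep the ligand present throughout selection to favor one state. Alpaca immunization takes longer, but often gives tighter binders and is a good choice if the protein is stable. Keep clones that comigrate on gel filtration and dissociate slowly, and favor those that fail on a denaturing western, since they probably recognize a folded surface.

A nanobody adds only 15 kDa, so enlarge it with NabFab or a Legobody. Check scaffold compatibility before grafting or selection, as a few framework or C-terminal changes may be needed. Mix with a 1.2- to 1.5-fold excess of each successive partner, purify by gel filtration, and screen three or so different binders, if available, in short collections. Test their effect on transport too, so you know whether you have trapped a state.

If selection fails, try a fusion anchored by two continuous helices, if your designs weren't already, or a naturally oligomeric homolog. Lipidic cubic phase crystallization also suits a protein this small.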